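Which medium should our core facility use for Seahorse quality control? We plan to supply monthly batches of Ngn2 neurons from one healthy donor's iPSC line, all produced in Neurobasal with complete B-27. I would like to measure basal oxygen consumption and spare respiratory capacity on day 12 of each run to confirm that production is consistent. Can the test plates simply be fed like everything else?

Yes, feed them your production medium.

The choice would need more thought if you were looking for a disease phenotype. Presenilin-mutant Ngn2 neurons can match controls at day 12 in antioxidant-rich medium, yet show reduced spare capacity in a recipe based on B-27 minus antioxidants. Not every lab finds this, so anyone comparing patients with controls should try both media before accepting a negative result.

You have one healthy line, however, and no disease difference to uncover. You are asking whether batches match under production conditions, and a special medium would make the test wells less representative of the cells you supply.

Fix the seeding density, feeding schedule and inhibitor concentrations, and record supplement lots. Subtract non-mitochondrial oxygen consumption from the basal and maximal rates, then divide maximal by basal for spare capacity. Chart that ratio alongside basal respiration per cell, and set acceptance limits from the spread among your first several good batches. Keep complete B-27 and run the check on day 12 as planned.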